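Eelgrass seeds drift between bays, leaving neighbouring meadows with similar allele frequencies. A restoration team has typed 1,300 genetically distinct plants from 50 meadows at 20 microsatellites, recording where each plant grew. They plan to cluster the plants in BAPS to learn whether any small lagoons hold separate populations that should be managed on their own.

Cluster meadows first, then make the plant-level search match or beat that score. Genotypes are modelled as draws from each population's allele frequencies. Integrating those frequencies out leaves a log marginal likelihood that, for fixed data and model, depends only on the partition. Meadow partitions are a subset of plant partitions, so

best possible plant score ≥ best meadow score.

Any shortfall therefore proves search failure, however repeatable. A low cluster maximum invites this by merging small populations at initialization. Increase it through the hundreds, or start from the meadow partition, until the inequality holds and gains cease.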